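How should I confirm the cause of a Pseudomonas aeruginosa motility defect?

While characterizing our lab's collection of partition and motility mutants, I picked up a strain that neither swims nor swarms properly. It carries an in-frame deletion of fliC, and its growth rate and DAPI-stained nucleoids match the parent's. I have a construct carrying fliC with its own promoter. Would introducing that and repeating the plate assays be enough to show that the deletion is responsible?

Yes, standard complementation is appropriate. You would need more caution with any parB mutants in that collection. Segregation suffers from both too much and too little Par protein, and even an integrant with normal-looking ParA and ParB levels can remain defective in segregation and motility. For those strains, restoring the native locus is the main test.

Your deletion removes flagellin, and chromosome partition is intact. A missing filament readily explains the phenotype, and flagellin mutants ordinarily regain motility from an added copy.

Put your construct and its empty vector separately into the mutant and the parent. Inoculate several independent clones of each from cultures at matched density, using one batch of plates per assay. Measure swimming and swarming separately, and compare against the parent carrying empty vector, since selection and plate moisture can affect spreading.

If movement returns with fliC but not with the vector alone, you have your answer without repairing the chromosome. If it does not, check the insert and flagellin production first.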